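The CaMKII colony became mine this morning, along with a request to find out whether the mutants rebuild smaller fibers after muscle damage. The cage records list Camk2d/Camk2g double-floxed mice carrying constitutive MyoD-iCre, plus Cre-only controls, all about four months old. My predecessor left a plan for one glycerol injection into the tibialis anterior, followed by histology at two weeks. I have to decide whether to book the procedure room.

Could there be old kinase in these satellite cells? I'd worry if we were deleting with tamoxifen, since already quiescent cells may hold CaMKII for three months or more. Then I'd need an initial injury, full recovery, and a clean blot before reinjuring for the real measurement.

But this Cre acts in embryonic muscle progenitors. Recombined cells divided repeatedly while building the muscle, so development has already done the diluting. I'll book the room, validate the knockout routinely, injure once, and compare fiber area per mouse at two weeks.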